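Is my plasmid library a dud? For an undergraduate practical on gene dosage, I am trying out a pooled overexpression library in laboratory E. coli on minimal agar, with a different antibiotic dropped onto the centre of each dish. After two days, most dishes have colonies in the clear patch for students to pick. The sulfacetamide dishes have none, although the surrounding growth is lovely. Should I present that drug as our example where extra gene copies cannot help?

Sulfacetamide is a sulfonamide, and you read it on day two. That is generally long enough for other antibiotic classes, but cells resisting sulfonamides can stay partly inhibited and take about a week to form colonies. The lovely surrounding growth meets little drug, so it cannot tell you when to stop. Call the patch inconclusive for now. Set up library and empty-vector dishes together, keep them from drying, and compare them on day seven. The shortest adequate wait is unknown, so photograph them daily before fixing your class timetable.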